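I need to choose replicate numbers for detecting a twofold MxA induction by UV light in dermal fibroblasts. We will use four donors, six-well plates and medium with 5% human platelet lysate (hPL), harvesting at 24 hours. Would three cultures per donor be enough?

That calculation assumes quiet controls, yet mine will be fed a cell-derived extract. A pathway already driven by its surroundings shows less response to a deliberate push. Snail neurons barely react to added nitric oxide inside ganglia, whose own production probably saturates them. If hPL is my ganglion, the effect could shrink below twofold, and more replicates would only measure the shrunken value precisely.

hPL can activate IRF3, IFN-β and MxA in glioblastoma cells, with signalling still present at 2.5%. For fibroblasts I can only suspect it. I'll first schedule two or three passages in 10% fetal bovine serum, then compare unstimulated phospho-STAT1 and MxA against parallel hPL cultures, all normalised to serum. If hPL is higher, I'll work in serum and calculate replicate numbers from the variation there, once the baseline is stable.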